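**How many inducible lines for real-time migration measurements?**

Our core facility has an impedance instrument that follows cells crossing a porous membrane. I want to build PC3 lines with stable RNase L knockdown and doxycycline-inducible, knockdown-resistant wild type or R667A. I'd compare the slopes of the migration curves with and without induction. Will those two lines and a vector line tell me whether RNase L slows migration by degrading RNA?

**Best answer**

You'll need a few more. Induction and continuous recording give you a better measurement of what R667A does, but they can't tell you why it fails.

In depleted PC3 cells, R667A doesn't bring back suppression of migration. Y312A, whose substitution affects activator binding, does. Yet both are negative for rRNA cleavage in HeLa cells stimulated with poly(I:C). You could therefore reach opposite conclusions depending on which you cloned. No second mutant backs up Y312A, so keep R667A and build the experiment this way.

1. **Add a Y312A line.** This is the change that matters most. Run it on the same plate as vector, wild type and R667A, each with and without doxycycline, and compare slopes over the same interval. Activator-binding mutants aren't interchangeable, and the double substitution K240/274N fails to rescue.

2. **Characterize the induced PC3 cells.** Adjust doxycycline until protein levels are comparable, then assay RNA cleavage at those doses. For all anyone knows, Y312A could support weak or selective cutting in prostate cells, and R667A could be reporting a real requirement. If your rescuer is active, pick another variant.

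3. **Add a line lacking the nuclease domain.** Begin with residues 1–335, so that the ankyrin repeats stay complete. Success means that it changes the slope, relative to vector, as full-length protein does. It suppresses androgen signaling when overexpressed in cells with their own RNase L, but whether it slows migration is unsettled. The shorter E265X rescues neither phenotype, so don't read a failed truncation as proof that cutting is needed.

4. **Move a successful fragment into knockout cells.** Knockdown leaves some enzyme that could be helping it.

Should all your differently disabled mutants fail at matched expression, retain RNA cleavage as a credible mechanism without claiming proof. Should one slow migration with no cleavage detectable, and the fragment do likewise in the knockout, report that suppression of migration doesn't require catalysis.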